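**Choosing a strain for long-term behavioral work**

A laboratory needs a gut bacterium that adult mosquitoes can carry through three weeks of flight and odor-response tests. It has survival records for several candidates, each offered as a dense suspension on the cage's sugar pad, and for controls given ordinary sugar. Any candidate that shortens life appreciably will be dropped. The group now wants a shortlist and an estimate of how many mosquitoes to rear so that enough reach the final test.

Base the shortlist on survival measured with a separate source of clean water. When the bacterial pad is the only liquid, mortality includes the cost of water restriction, which sugar-fed controls never pay. That cost varies by strain and may be greatest for gentle candidates, whose hosts can lose more than a week of an otherwise normal life. The existing records could therefore eliminate the very strain the project needs.

Retest each candidate and the control in matched cages from one cohort. Half receive only their 10% sucrose preparation, and half also receive sterile water on a distant feeder, refreshed daily. The difference between the two medians is that treatment's water effect. Measure it locally, since supporting evidence is sparse and humidity or feeding schedule may change it.

Confirm carriage by plating about six guts per group on selective agar at 24 to 48 hours. Look for at least four positives in exposed groups and none in controls. Repeat later, because a strain may appear harmless after being cleared.

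Choose a strain that persists and is tolerated with water, and supply water during the behavioral work. Divide the number of mosquitoes needed by the watered group's three-week surviving fraction to estimate how many to start with.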